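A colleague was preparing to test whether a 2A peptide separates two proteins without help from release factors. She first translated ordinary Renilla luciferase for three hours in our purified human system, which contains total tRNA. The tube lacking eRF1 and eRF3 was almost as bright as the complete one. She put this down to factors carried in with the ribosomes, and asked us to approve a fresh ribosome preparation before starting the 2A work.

Three hours with a full tRNA pool gives a ribosome ample opportunity to accept a mismatched tRNA at an uncontested stop codon. The lengthened luciferase may still work, so a bright tube cannot justify replacing the ribosomes.

She should repeat the pair with N-terminally tagged luciferase and blot for the tag. Each codon between the stop and the next in-frame stop, or the message end, adds about 0.11 kDa. Higher bands that survive RNase A suggest extended protein and show that normal termination needs the omitted factors. A shift that collapses indicates peptidyl-tRNA.

Carryover needs its own test. She should probe every cell-derived component, at its reaction amount, for both factors beside standards reaching one fiftieth of the working dose, and base any repurification on that.

She can call 2A separation independent of release factors only if it continues in a mixture where an ordinary stop yields shifted products. The readthrough explanation is inferred from a single system and laboratories disagree, which makes that control essential here.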